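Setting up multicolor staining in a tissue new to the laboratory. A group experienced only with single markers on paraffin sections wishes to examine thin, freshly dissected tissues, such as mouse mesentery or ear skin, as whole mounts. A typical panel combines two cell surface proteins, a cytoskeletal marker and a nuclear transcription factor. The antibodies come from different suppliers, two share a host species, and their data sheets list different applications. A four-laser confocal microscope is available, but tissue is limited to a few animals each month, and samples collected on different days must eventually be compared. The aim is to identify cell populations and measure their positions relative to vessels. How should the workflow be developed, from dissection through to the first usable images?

Start with one tissue and validate each antibody singly under one shared fixation, since paraffin performance predicts little. Mesentery is easiest: pin it flat on silicone and fix in 2% paraformaldehyde for an hour at 4°C. Ears need splitting and cartilage removal. Divide each animal's tissue into several test pieces.

Block in PBS with 5% donkey serum and 0.3% Triton X-100. Try primaries at 1 to 5 µg/mL for one or two nights at 4°C, then cross-adsorbed secondaries at 1:500 overnight, washing for several hours after each. Test the transcription factor first, as it is usually fussiest. If it is weak, shorten fixation or increase permeabilization. If surface markers suffer, stain them before detergent. If one is still missing from cells that should carry it, fixation may be masking it, even if other cells stain well. For an extracellular epitope, check by applying that primary to a fresh piece before fixing.

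For the shared host, buy one antibody directly conjugated and apply it last, after blocking with normal serum from that species. Avoid unconjugated mouse primaries.

Four lasers comfortably give four channels, so one marker must identify vessels, such as CD31. Put the weakest in far-red and the strongest on 405 nm. If you also need DAPI, split the panel.

Mount flat with spacers and acquire sequentially at 20x with 1 to 2 µm steps, checking unstained, no-primary and single-stain controls, and staining at depth. Then lock the protocol and settings, include reference tissue in every batch, and measure vessel distances in 3D against random positions.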